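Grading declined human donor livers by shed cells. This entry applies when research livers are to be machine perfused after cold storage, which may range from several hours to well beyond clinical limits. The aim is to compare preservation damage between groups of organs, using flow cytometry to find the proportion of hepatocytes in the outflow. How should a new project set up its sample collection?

A quick reading of the first outflow could place the worst livers among the healthier ones. This happens in cold-stored rat livers perfused at 21 °C, where severe injury gives a much lower early hepatocyte share than moderate injury. There, diverting 100 ml and recirculating 400 ml for 3 hours corrects the ranking. For human organs, both the risk and the remedy need checking.

1. Select a few livers with independently established moderate or severe injury, because you need a known order to test against.
2. Collect the first effluent separately, then sample after a fixed recirculation period. Keep volumes and settings constant so that organs are comparable.
3. Measure hepatocyte share, absolute count and aspartate aminotransferase (AST) in both fractions, since share also depends on other cells.
4. Inspect the early results. Reversal of share alone indicates dilution. Reversal of share and count, with higher early AST in severe injury, means the count misses real damage.
5. Choose a fraction that reproduces the known order. If the early one reverses and recirculation corrects it, grade groups on recirculated perfusate.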